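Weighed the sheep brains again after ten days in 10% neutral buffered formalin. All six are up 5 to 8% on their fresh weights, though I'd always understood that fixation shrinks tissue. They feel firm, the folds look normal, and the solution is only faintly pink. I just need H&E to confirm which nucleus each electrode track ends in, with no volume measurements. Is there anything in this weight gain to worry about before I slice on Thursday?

No, a gain of 5 to 8% is normal, so go ahead on Thursday. Brains take up water during their first weeks in formalin, and most of the shrinkage you're thinking of comes later, during dehydration and paraffin embedding. The faint pink is just a little blood.

- Check the centre at your first cut. If it's still pink or soft, give the slices another two or three days in fresh formalin, at ten times their volume.
- Photograph and ink the entry points, then cut 3 to 4 mm slices parallel to the tracks so they're easier to follow.
- Keep serial sections near each tip, since a track leaving the plane can look like its end. Save a few for cresyl violet in case the nuclear boundaries are unclear on H&E.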